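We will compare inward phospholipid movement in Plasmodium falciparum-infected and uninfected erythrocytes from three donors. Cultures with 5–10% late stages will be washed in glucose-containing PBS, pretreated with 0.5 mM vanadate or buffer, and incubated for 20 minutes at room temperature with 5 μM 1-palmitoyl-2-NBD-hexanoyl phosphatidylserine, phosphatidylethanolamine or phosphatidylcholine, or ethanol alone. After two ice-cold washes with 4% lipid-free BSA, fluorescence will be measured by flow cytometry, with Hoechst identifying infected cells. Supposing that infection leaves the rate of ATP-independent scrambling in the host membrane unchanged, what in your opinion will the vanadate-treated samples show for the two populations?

Short-chain NBD phospholipids insert into the outer leaflet, and BSA extracts whatever remains there, so retained fluorescence reports lipid that has moved inward. Vanadate inhibits the ATP-driven flippase, leaving mainly ATP-independent scrambling.

Late-stage infected cells also have new permeability pathways, which could inflate the signal if they offered the probes a second way in. However, these channels favour small, water-soluble solutes such as sugar alcohols, amino acids and anions. The probes are two-chain amphiphiles of roughly 750–800 Da that partition rapidly into the bilayer, so appreciable channel passage in 20 minutes at room temperature is unlikely.

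With scrambling unchanged, I expect vanadate-treated infected and uninfected cells to show similarly low fluorescence, after subtracting each population's own ethanol-only background. Relative to buffer, phosphatidylserine should fall most, phosphatidylethanolamine less, and phosphatidylcholine hardly at all, bringing the three towards a common low level. Comparing Hoechst-positive and Hoechst-negative cells within each tube is a sound design, and the infected-to-uninfected ratio should be near one for each lipid across the three donors.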